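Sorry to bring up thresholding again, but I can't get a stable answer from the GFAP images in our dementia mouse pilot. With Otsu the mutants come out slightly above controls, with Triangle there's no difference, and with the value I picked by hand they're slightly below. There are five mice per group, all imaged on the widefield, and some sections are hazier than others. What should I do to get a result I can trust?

My best bet is that any group difference is small and the haze is deciding its direction. Otsu and Triangle recalculate the cutoff from each image's histogram, so they shift with both background and the amount of GFAP, while a fixed value counts haze as signal. I'd correct the background, then use one rule chosen blind to genotype.

First, code the filenames and view the raw images at identical display settings. Confirm that exposure matched, and measure the background between astrocytes in each section. If it follows staining batch or imaging day, the problem is technical. Smooth haze under sharp cells can be subtracted, but blurred cells need reimaging. If sections also glow in an unused channel, suspect autofluorescence. Set exclusion rules for folds and poor focus now.

Run Subtract Background in Fiji with a radius comfortably larger than a cell body, starting at the pixel equivalent of 30 to 50 µm. Choose a fixed threshold on six to eight images spanning clear to hazy, checking that the masks follow processes and leave the gaps empty. If background noise still varies, try each section's background mean plus about three standard deviations instead. Measure percent positive area in the same anatomical region on three to six matched sections, and average to one value per mouse. Keep cortex and hippocampus separate, since low baseline GFAP in cortex makes increases easier to see.

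Repeat with the threshold about 20% higher and lower, then unblind and plot all ten mice, with the difference and its confidence interval. Check mean GFAP intensity above background as a threshold-free comparison. If the direction holds throughout, thresholding is no longer driving it. If the masks remain poor, restain spare sections in one batch or image a subset on a confocal.

If your mutants have plaques, hippocampal GFAP can rise around them and fall elsewhere, leaving total coverage flat or lower. This doesn't hold in every cohort, so look for clusters first. If you see them, run Analyze Particles on the same coded masks, adjusting the minimum size from about 1400 µm² until most lone astrocytes drop out. Keep that size fixed, and report clustered and total coverage by subregion.

If good masks still give a difference hovering around zero, report no clear difference. Five mice per group reliably detects only large effects, so use the pilot's spread to help size the next study.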